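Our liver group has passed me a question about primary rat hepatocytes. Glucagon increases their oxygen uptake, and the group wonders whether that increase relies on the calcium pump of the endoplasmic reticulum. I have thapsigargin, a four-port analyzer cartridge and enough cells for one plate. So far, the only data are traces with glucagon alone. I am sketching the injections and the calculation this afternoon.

A measured increase can shrink because its top falls or because its bottom rises. I need to tell those apart, since thapsigargin can elevate resting respiration without altering the stimulated maximum. That observation rests on a little work in cultured fat cells, so I'll have to see whether hepatocytes do it too.

I therefore need readings before anything is injected (B). Port A gets thapsigargin or vehicle, and I'll follow the trace for about an hour (D). Glucagon comes next, read through its peak (P). Oligomycin will test whether the response is ATP-linked, and antimycin A will finish the run.

Could I just subtract wells given thapsigargin alone? No, that assumes the two effects add, and it can produce the same false inhibition as subtracting D.

I'll inspect D − B, then put group means into 1 − (P − B)drug / (P − B)vehicle. Only a reduced P − B in viable cells would point toward the pump. A few parallel wells will get FCCP, in case equal peaks simply reflect a respiratory ceiling.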